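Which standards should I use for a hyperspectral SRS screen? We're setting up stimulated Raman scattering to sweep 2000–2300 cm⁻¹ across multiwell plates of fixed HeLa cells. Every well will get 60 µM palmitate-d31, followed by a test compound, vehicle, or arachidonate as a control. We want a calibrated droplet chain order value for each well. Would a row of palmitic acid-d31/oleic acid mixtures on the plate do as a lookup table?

Your vehicle wells would get plausible numbers from a band shape that their droplets don't have, and you would measure every hit against those numbers. The acid mixtures shift with ratio, but none reproduces palmitate-loaded droplets in fixed HeLa cells. My own hunch is that the two acids don't blend fully.

Use DOPC with DPPC-d62. Those phospholipids, at ratios of 0–8, reach across nearly the whole cellular range. Palmitate-only droplets resemble almost neat DPPC-d62, and arachidonate moves them toward the DOPC-rich end.

Since SRS resolution affects measured width, acquire standards and cells with identical settings and temperature. Start with dried spots of both series at 0, 1, 2, 4 and 8, checking several positions for uniformity and comparing them with your two controls. Once the phospholipids match, go to 0.5 steps with roughly ten positions apiece. Normalize over your sweep, interpolate, and fit reference plus background plus a linear baseline.

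Give that row to DOPC/DPPC-d62, and have the screen flag droplets that peak below pure DPPC-d62, or lie beyond ratio 8, as out of range.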